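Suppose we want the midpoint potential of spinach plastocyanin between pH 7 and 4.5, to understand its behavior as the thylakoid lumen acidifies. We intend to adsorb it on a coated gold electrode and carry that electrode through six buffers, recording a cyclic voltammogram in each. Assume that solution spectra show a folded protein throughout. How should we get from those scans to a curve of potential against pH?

Begin with what produces a peak. Its baseline-corrected charge is Q = nFAΓf, where n is the number of electrons per molecule, F is Faraday's constant, A is electrode area, Γ is protein coverage and f is the fraction exchanging electrons during the scan.

Solution spectra measure neither Γ nor f, so folding cannot guarantee a wave. The copper protein AcoP remains folded in solution at pH 2.8 but loses most of its graphite wave at 3.5 or below. It may stay lost on return to 4.8, a point resting on anecdote alone.

Carrying one film through six buffers assumes that Γf does not depend on earlier buffers. We can turn that assumption into a test.

First, record a stable wave in the starting buffer and call its charge Q₀. Expose the film to the target pH, bring it back and measure Q(t) repeatedly. Both readings now refer to the same pH, so the retained fraction, r = Q(t)/Q₀, reflects what the excursion left behind.

Second, allow for ordinary wear. Put a control film through identically timed transfers at constant pH and calculate its retained fraction, c.

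Third, form R = r/c. If R approaches one within your repeatability, the exposure has left no detectable extra loss and the film can be reused. If R stays lower, try separate fresh films, one per pH, stepping down gradually.

Finally, a persistent loss affects only later scans, so the most acidic buffer belongs at the end. Check stability near neutrality too, since waves can decay there. Because f depends on the contact between protein and electrode, repeat the procedure for each coating.

Are fresh films certain to deliver the full curve? No. They remove exposure history, but a fresh film may also be silent in acid, and nobody has established how common this is among proteins. Run the return test on plastocyanin first, and plot potentials only across the range where its wave stays stable.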